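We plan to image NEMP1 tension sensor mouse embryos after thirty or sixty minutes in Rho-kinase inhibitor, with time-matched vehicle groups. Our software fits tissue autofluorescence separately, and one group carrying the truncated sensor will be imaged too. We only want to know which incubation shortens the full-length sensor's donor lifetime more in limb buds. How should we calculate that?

A truncated construct invites use as a zero, and a zero with an effect of its own distorts whatever is measured from it. In fly larvae, a supposedly inactive silencing protein can dull pheromone attraction, possibly through toxicity, making the full deficit look smaller. Your control will probably be displaced too: although most read shorter than their sensors, truncated NEMP1 reads longer in limb buds, falsely suggesting negative tension.

That matters only if the control's value survives into the answer. You want differences between groups carrying the same full-length sensor. Subtract any common baseline from both drug and vehicle, and it cancels exactly.

So use the ordinary comparison. Average the fitted signal lifetimes within each embryo, calculate vehicle minus inhibitor at each time, and compare those two drops with a confidence interval. No baseline correction is needed.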